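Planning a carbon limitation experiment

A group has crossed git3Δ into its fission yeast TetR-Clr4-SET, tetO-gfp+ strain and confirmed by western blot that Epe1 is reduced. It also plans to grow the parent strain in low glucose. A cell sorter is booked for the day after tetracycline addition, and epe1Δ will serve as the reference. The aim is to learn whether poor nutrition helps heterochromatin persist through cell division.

Run cytometry on every culture without tetracycline before committing to the sort. Define off using the 99th percentile of GFP-negative cells, and compare full distributions against silenced wild type and an unsilenced control.

The western blot does not guarantee behavior like epe1Δ. That deletion leaves initial silencing intact, whereas git3Δ and low glucose impair it at this reporter, even as they enhance spreading at a native boundary. The cause is unknown and the observations are few, so establish the size of the effect locally.

With matching baselines, retention equals the final off fraction divided by the initial off fraction. Examine it per doubling as well as per hour, since glucose-limited cells divide slowly.

With a shifted baseline, report impaired initial silencing and draw no conclusion about inheritance. Normalizing leaves the difference in starting chromatin untouched, so late off cells cannot simply be collected as memory cells. If a distinct off population exists, consider moving the sort to before release. Check its H3K9 methylation by ChIP, follow it with and without tetracycline, and restrict conclusions to that subset.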